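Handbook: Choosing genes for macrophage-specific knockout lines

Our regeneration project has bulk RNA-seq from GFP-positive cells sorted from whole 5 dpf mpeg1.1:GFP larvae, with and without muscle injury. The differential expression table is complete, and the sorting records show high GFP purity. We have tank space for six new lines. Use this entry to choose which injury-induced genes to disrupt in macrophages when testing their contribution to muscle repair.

Confirm that a candidate changes in macrophages before building its line. Metaphocytes, dendritic-like cells, NK-like cells and neutrophils express *mpeg1.1* too, so neither GFP purity nor autofluorescence exclusion establishes identity. Ranking by fold change alone could lead you to delete a gene from cells that never use it.

1. **Screen the existing libraries.** Look for metaphocytes (*cldnh*, *epcam*), dendritic-like cells (*flt3*, *spock3*), NK-like cells (*eomesa*, *gata3*), neutrophils (*mpx*, *lyz*) and an unidentified population (*rbp4*, *col1a2*). Markers rising together suggest altered composition.
2. **Consider whether mixing explains each hit.** Measured expression is (1 − f)M + fC, where f is the contaminant RNA share, M is macrophage expression and C is contaminant expression. If C is 100 times M, moving f from 1% to 5% triples the signal without any regulation.
3. **Add independent labels.** Cross in red *mfap4* and, ideally, a third color for neutrophils. Avoid *acod1*, which can miss about half of responding macrophages.
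4. **Digest in cold trypsin on ice.** Include 1 µM actinomycin D here and in washes to suppress handling responses.
5. **Sort live, non-autofluorescent, double-positive singlets without the neutrophil label.** Use nontransgenic, single-color and fluorescence-minus-one controls to locate background and spillover.
6. **Validate the sort, because this remedy is unproven.** Compare the step 1 markers by qPCR in double-positive, GFP-only and total GFP cells. They should drop in double positives. Watch dendritic-like markers, since those cells may share *mfap4*.
7. **Count remaining contaminants by in situ hybridization.** Their frequency depends on line, stage and digestion. Look for lost macrophages among GFP-only cells, then hold the gates constant.
8. **Repeat the injury comparison.** Recheck the markers in the new libraries and choose genes that remain induced. If no second reporter validates, choose from single-cell data, summing macrophage counts per biological replicate.

Until then, label the original table "mpeg1.1-positive cells."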